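A pharmacologist naturally assumes that a smaller jump in oxygen use after stimulation means inhibition. Yet in fat cells, thapsigargin can lift resting respiration and leave the stimulated peak alone. The jump shrinks because its starting point has risen.

Tendon offers a counterpart. Collagen stretch is expressed as a percentage of a starting molecular spacing, which the chemical methylglyoxal shortens. Treated fibrils then seem more extensible even when they finish at the same spacing as controls. In both cases, a change in the reference passes for a change in the response.

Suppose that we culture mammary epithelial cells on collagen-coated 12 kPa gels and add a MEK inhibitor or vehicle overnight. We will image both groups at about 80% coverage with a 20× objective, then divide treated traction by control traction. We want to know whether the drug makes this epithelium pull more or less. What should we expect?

Start by finding the reference that is being taken as fixed.

| Case | Reference | What can move it |
|---|---|---|
| Fat cells | Resting respiration | The inhibitor |
| Tendon | Starting spacing | Chemical treatment |
| Epithelium | Control traction | Sheet closure |

The last row differs because the reference moves without any drug, so you must vary the culture's state to see it.

Analogy cannot supply the direction. Limited evidence from kidney epithelium indicates that controls can lose nearly two thirds of their traction on closing, for unknown reasons, while MEK-inhibited cells stay between the two control levels. If mammary cells behave similarly, expect a ratio below one at 80%, and above one at closure.

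Matching at one coverage would hide that reversal, so test for it. Cross both treatments with 80% and 100% coverage, keeping culture time and exposure equal, in at least three independent experiments. Calculate ln(treated/control) at each coverage, put a confidence interval on the difference, and plot absolute tractions to see which group changes.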